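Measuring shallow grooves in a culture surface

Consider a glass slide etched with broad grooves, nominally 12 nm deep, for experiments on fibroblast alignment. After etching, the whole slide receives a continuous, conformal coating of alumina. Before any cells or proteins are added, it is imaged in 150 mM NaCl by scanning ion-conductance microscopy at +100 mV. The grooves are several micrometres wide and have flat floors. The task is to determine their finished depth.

An ion-conductance probe misreads a step when its two levels differ in surface charge, because it then hovers at a different distance above each. On this slide, ridges and floors are both alumina in the same solution. The hovering distance is constant and drops out of the subtraction, so the ordinary measurement at one bias is valid.

Level the image using the ridge tops, exclude pixels near the walls, and subtract the mean floor height from the mean ridge height. Repeat this over several grooves, and report the mean depth and its spread.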